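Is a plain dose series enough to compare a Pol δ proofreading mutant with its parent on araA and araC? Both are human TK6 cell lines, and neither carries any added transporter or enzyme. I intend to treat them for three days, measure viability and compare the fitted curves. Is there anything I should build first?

AraA and araC inhibit replication only after phosphorylation, so a growth comparison needs cells that can activate them. Budding yeast does the first step poorly, which is why it is given human adenosine kinase and deoxycytidine kinase, even on medium where uptake is adequate. Your TK6 cells are human and already make both enzymes, so there is nothing to build. Run the dose series as planned, normalise each line to its own vehicle control, and compare the fitted IC50 values across independent repeats.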